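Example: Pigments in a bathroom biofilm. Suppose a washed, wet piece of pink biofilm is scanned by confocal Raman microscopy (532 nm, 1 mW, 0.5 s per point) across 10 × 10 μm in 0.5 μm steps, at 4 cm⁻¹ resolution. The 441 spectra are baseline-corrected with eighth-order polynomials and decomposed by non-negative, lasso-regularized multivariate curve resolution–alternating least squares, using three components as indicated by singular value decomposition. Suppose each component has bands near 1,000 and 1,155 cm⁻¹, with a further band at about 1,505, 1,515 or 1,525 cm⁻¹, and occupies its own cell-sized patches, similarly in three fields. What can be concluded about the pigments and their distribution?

Let's start with the bands. Peaks near 1,000, 1,155 and 1,505–1,525 cm⁻¹ match the methyl rocking, C–C stretching and C=C stretching of carotenoids, which are resonance-enhanced at 532 nm. The C=C frequency falls as effective conjugation lengthens.

Could we have manufactured three components by asking for three? If the middle one were just a blend of the outer two, singular value decomposition should have indicated two. One drifting band could produce extra components, but it would have to move by 20 cm⁻¹, far beyond plausible instrument drift, and do so in cell-sized patches in all three fields. A broad polynomial baseline is also unlikely to move narrow peaks that far. Each component has a complete carotenoid pattern and its own territory, so an artefact is unlikely.

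Could one pigment look different in different surroundings? Protein binding and aggregation can shift this band, which limits exact identification, although different carotenoids explain this spread more simply.

We can conclude that the sampled biofilm contains three spectrally distinct carotenoid types, probably with the longest conjugation at 1,505 and the shortest at 1,525 cm⁻¹. They occupy separate cells or small clusters, consistent with differently pigmented microbes living side by side. Naming the compounds or species would require further analysis.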